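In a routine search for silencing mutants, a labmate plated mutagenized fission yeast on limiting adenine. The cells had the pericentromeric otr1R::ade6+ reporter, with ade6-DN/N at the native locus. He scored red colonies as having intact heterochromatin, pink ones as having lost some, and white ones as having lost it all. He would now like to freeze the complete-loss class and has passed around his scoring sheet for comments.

The scale needs resetting, because the endogenous allele determines what complete loss looks like. Although clr4∆ is almost white in ade6-m210 strains, it stays clearly pink in ade6-DN/N strains. His "partial" class is therefore where the wanted mutants are likeliest to be. His whites may retain heterochromatin and have altered chaperones, altered transcription or a silenced pigment gene.

He should grow the parent and clr4∆, both in his background, alongside the candidates and freeze the pinks resembling clr4∆. Not all labs see the same pattern, so that plate must confirm it.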